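A hasty reader, seeing anatomically constrained smoothing beat ordinary smoothing of brain images, would thank the anatomy. Yet at equal width the constrained method averages fewer points, and a score that penalises blurring rewards that alone. Equating one obvious setting can leave another contributor to the score unequal.

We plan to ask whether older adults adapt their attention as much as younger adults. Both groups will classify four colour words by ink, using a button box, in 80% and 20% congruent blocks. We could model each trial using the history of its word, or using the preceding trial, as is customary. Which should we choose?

Adjusting for the preceding trial resembles equating width: the comparison looks fair while an input still differs. A word's last response is required again mainly on congruent trials in the 80% blocks, which inflates the interaction. Whichever age group benefits more from such matches would seem more adaptable.

Choose the word's history. Its most recent occurrence can prime a response across several trials, sometimes explaining the whole proportion congruency effect. The evidence across laboratories is mixed, so examine both groups. Before removing errors, code whether that occurrence's response matches the current one (±0.5), within each block. Drop first appearances, let the matching benefit vary with age, and compare the interactions with and without it.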